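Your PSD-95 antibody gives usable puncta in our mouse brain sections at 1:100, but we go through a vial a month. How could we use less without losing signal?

I'd start by cutting the volume per section, then try 1:300 with a longer incubation. Halving the volume and tripling the dilution would make a vial last about six months, provided the signal holds.

- Use 150 to 200 µl per well in a sealed 48-well plate for two or three floating sections, making sure they move freely. For mounted sections, 50 µl inside a hydrophobic ring in a humid chamber is usually enough.
- Incubate floating sections for 48 to 72 hours at 4 °C with gentle rocking, in blocking buffer with 0.3% Triton X-100 and 0.02% sodium azide.
- Improve epitope access, since fixation masks PSD-95 within the dense postsynaptic scaffold. For new brains, limit postfixation in 4% paraformaldehyde to 1 to 2 hours. For existing tissue, try 10 mM citrate, pH 6, at 80 °C for 30 minutes. If that fails, pepsin at about 1 mg/ml in 0.2 M HCl for 3 to 10 minutes at 37 °C often helps, but it can destroy co-stained antigens and GFP.
- Save the diluted antibody at 4 °C with azide. It often works two or three times, although I'd use fresh solution for quantitative comparisons.

To settle the conditions in one run, stain adjacent sections at 1:100, 1:300 and 1:1000, with and without retrieval. Include your current protocol and a no-primary control. Image the same region at identical settings and depth, because staining often fades within a few microns of the surface. Choose the highest dilution that preserves puncta density, contrast and apposition to a presynaptic marker such as bassoon.

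If the puncta are present but dim, try a brighter secondary, such as an Alexa Fluor Plus conjugate. Tyramide amplification can save considerably more primary, but it enlarges puncta and makes intensity measurements unreliable, and you must keep azide out of the HRP step.

Once you've chosen a dilution, ask about bulk pricing on a single lot, which also saves you titrating again.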